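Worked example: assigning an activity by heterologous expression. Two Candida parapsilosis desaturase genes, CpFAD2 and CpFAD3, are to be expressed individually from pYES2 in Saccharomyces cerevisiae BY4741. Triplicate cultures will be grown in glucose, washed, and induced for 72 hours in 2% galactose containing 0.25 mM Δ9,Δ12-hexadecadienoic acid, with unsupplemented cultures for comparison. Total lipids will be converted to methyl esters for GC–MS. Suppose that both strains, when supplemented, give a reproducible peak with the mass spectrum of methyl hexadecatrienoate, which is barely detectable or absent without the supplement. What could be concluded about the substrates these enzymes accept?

A hexadecatrienoate that depends on added hexadecadienoate is the expected product of one further desaturation. Because both strains produce it and no empty-vector culture is described, the question is whether something they share could account for it.

The host's desaturase, Ole1, is the first candidate. It introduces a double bond at Δ9, mainly in saturated acyl-CoAs, and the supplied acid already has a double bond there. Ole1 therefore has no available site for its normal reaction, and S. cerevisiae has no native Δ12 or omega-3 desaturase. A host route would require an indirect sequence of elongation, unusual desaturation and chain shortening, which is unlikely to yield an appreciable peak.

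A second possibility is trienoate already present in the supplement. This would matter if the peak were only a trace, comparable to a minor impurity in the stock, but a well-purified substrate would not explain substantial conversion. Running the methylated stock, or a supplemented empty-vector culture, would readily confirm that background. The weak signal without supplement is no contradiction: the host supplies no dienoate, and any that CpFad2 makes from palmitoleate may be too scarce to support much further conversion.

The reasonable conclusion is that both CpFad2 and CpFad3 can accept Δ9,Δ12-hexadecadienoate, presumably after its incorporation into cellular lipids, and introduce a third double bond. Their substrate ranges therefore include a C16 diene under these expression conditions. The likeliest product is Δ9,Δ12,Δ15-hexadecatrienoate, but a methyl ester spectrum does not reliably locate double bonds, so that assignment needs DMOX or picolinyl derivatives or an authentic standard. The result does not establish a preference for this substrate over C18 acids or its importance in C. parapsilosis itself.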